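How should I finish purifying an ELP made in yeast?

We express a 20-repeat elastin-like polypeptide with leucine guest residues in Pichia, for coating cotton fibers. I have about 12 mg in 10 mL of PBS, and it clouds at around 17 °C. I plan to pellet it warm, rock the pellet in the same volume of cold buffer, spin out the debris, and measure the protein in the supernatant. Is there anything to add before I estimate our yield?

Best answer: Bath sonicate the resuspended pellet on ice before you spin out the debris. Begin with 30 minutes and keep topping up the ice. A leucine ELP this short can remain aggregated far below its clouding temperature, even though long versions dissolve with rocking. Your cold spin would then remove product, and you would blame the yeast for a poor yield.

Keep the preceding warm step as brief as aggregation allows, spin at once, and put the pellet straight on ice. With clouding at 17 °C, your bench counts as warm. Also aim for less than 0.4 mg/mL throughout, which means over 30 mL for your 12 mg. Dilute before heating, because extra buffer may not undo a precipitate.

After sonicating, spin a small sample cold and run both fractions on a gel. If the ELP is in the pellet, give the batch more cold buffer and more sonication. Labs report mixed results and these numbers are only starting points, so let that gel decide when yours is ready.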